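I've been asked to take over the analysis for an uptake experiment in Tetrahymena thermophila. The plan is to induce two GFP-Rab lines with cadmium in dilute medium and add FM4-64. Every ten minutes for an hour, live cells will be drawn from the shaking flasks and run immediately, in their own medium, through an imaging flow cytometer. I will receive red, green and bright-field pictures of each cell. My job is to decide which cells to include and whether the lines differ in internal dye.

My first thought is that live Tetrahymena, this dye and an hour of imaging can be an awkward combination. When the cells are immobilized in polymer under a coverslip, they can develop apparent multivesicular phagosomes that fill with FM4-64. With that preparation, I would watch for them and track how long each slide had been mounted.

But where do these cells spend the hour? They swim in the flask until moments before being photographed in flow. They never meet an immobilizing polymer or a coverslip, so there is no mount to create extra compartments. Discarding cells for having bright internal structures would just remove some of the uptake I'm supposed to measure.

I need only the usual gates for single, intact, focused cells, along with single-color controls to correct spillover. Normal food vacuoles and posterior endosome clumps can stay. I'll subtract background, measure red intensity within each cell's interior, and compare the lines at matching times across independent cultures. I will include every cell that passes the standard gates.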